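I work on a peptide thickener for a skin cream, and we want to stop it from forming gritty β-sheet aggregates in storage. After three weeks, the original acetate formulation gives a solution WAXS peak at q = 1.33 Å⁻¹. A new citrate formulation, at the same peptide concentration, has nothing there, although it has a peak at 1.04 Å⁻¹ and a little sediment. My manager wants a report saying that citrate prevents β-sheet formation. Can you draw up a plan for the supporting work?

Hold that claim, because citrate may simply have changed how the sheets pack. Diffraction reflects the whole lattice, and obliquely arranged strands can keep their normal separation without giving a peak at that distance. Switching on this evidence could leave you with just as much aggregate.

1. Convert the peak positions with d = 2π/q. You have 4.7 Å in acetate and 6.0 Å in citrate. The latter could be lamination, meaning the stacking of sheets. Do not dismiss this because it is smaller than the commonly quoted 8–12 Å.

2. Measure the amide I infrared band, which matters most for your decision. Remove any trifluoroacetate left from synthesis and make both formulations in D₂O. Match concentration, acidity and counterion, and store them for the full three weeks, since assemblies can rearrange over days. Include the sediment and subtract matching buffer blanks. A strong, narrow band near 1620 cm⁻¹ indicates β-sheets. A disordered component near 1650 cm⁻¹ can be present at the same time.

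3. Search both formulations for fibrils using cryo-electron microscopy and small-angle scattering. If assembly has really been prevented, expect no fibrils, negligible scattering and no β-sheet band.

4. Fit the small-angle curves with an elliptical cylinder model. Calculate each cross-sectional area as πab from the semiaxes a and b. A larger area in citrate, bundling, phase separation or a sharp peak at a spacing of a few nanometers would support a different packing.

5. Word the report to fit the outcome. If spectroscopy and imaging are positive, say that citrate yields differently packed β-sheet fibrils. If the infrared band is absent, consider other conformations, since a 6 Å peak cannot prove β-structure. If you must report now, say that the packing differs, possibly reflects sheet stacking, and does not rule out β-sheets.

This behavior is documented in only a few peptide families. Both oblique packing and lamination would remain hypotheses for your thickener until tested by diffraction from aligned samples.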